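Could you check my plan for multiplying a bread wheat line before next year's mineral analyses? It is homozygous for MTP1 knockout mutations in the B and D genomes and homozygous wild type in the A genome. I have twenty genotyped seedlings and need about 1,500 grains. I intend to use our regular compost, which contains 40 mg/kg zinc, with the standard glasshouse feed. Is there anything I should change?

Your plan is suitable. Ordinary compost becomes a problem when wheat has lost every functional MTP1 copy. The stem nodes then fail to retain surplus zinc, which builds up in the flowers and sterilises both sexes. Such plants need their roots washed and a move to sand and perlite with about 0.005 µM zinc. Your line has two working A-genome alleles, and even one functional allele is enough for fertility in compost.

Pot the seedlings on, then water and feed them as you would any wheat. Bag the ears before flowering if other lines are nearby, harvest when the grain is hard, and dry it before storage. You need 75 grains per plant, which is a reasonable target for healthy plants with several ears each.

Because all three loci are homozygous, the selfed offspring will keep the parental MTP1 genotype. Label each plant's harvest separately and genotype a few seeds as a routine identity check. A small germination test after dormancy has passed will tell you how many to sow next year.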